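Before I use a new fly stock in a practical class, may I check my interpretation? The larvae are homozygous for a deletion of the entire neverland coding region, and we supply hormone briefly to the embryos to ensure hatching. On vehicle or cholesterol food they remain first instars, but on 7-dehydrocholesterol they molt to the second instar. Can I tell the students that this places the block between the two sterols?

Yes. A single molt can mislead when a weakened pathway retains activity, as after RNAi, because extra substrate can raise hormone output without bypassing the defect. That situation calls for comparing each precursor with ecdysone at the third instar.

Your deletion leaves no Neverland enzyme for extra substrate to drive, and the vehicle group controls for hormone carried over from the embryo. Compare the fractions molting across replicate vials as usual. Molting on 7-dehydrocholesterol but not cholesterol supports a block in the conversion of cholesterol to 7-dehydrocholesterol.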